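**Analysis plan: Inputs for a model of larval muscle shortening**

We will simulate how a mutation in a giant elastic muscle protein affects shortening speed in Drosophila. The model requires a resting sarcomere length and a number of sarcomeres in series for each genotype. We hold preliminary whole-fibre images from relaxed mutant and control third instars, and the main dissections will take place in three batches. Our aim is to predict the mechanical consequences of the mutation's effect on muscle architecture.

**Rationale.** We will estimate both inputs from fibres of comparable length. Sarcomeres grow longer as third instars enlarge, so raw genotype means could build a growth difference into every simulation as though it were an architectural defect.

**Material.** We will select larvae of similar size and standardise pinning. Controls will lack Tubby, which shortens sarcomeres and their filaments, so TM6B siblings will not be used. Only VL3 will be measured, with its length between attachments recorded beside each sarcomere value.

**Pilot.** Because experience elsewhere is inconsistent, we will first regress sarcomere length on fibre length within each genotype in our preliminary images. Expected bias will be calculated as slope × difference in mean fibre length. Anyone reusing this plan should repeat that check.

**Eligibility.** The provisional window is 400–500 µm, a convenient range that has not been validated as optimal. We will shift it to the region of overlap and lock it before the main dissections. Surplus larvae will cover exclusions, which will be reported by genotype. Poor overlap will trigger further collection, and we will not extrapolate.

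**Estimation.** Each larva will contribute the mean of its eligible fibres. After confirming balanced fibre lengths, we will compare genotypes and fit `sarcomere_length ~ genotype + fibre_length + batch`, also testing a genotype-by-fibre-length interaction.

**Model inputs.** Simulations will use the matched estimates and their uncertainty. Sarcomere number will equal a shared fibre length divided by sarcomere length, so it will not count as separate evidence for a phenotype.

**Sensitivity.** If the mutation itself changes fibre length, for instance by hypercontraction, matching could conceal its effect. We will then report simulations from both matched and unmatched values, together with body mass.

**Interpretation.** We will track crawling, since weaker contractile activity can lengthen sarcomeres indirectly. We will also label myosin before assigning any change to the I-band, because the A-band may change with it.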